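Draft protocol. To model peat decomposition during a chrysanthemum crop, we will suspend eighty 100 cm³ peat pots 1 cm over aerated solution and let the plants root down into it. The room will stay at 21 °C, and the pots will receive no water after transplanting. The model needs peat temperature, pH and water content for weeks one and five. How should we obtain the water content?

Comments. The material being modelled starts out separated from a reservoir, but filaments will later join the two. Wherever wet filaments hang side by side, surface tension can gather them into a cord whose crevices carry liquid against gravity.

Here the roots can become that cord, with the peat soaking up what it delivers. A value taken from plant-free pots, or extrapolated from early drying, could be too low by 40 percentage points or more. You might then model decomposition as short of water in peat that actually holds very little air.

A bundle of as few as three roots can keep a pot above 70% water by volume across this gap, although the same pot may be below 30% before roots cross. Not every plant necessarily forms one, so measure by root class on both dates.

1. Record the gap and pot height, and view the roots where they hang. Raising a pot can stick them together.
2. Count pots with no roots in solution, with separate roots, and with an unbroken wet bundle.
3. In weeks one and five, weigh several pots from each class, oven-dry them and reweigh. At 100 cm³, each gram lost is one percentage point of water.
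4. Run the model separately for each class, and weight its outputs by the class frequencies.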